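A signal that survives leaving its source can be measured accurately and still be assigned to the wrong thing. Our imaging users see this when prolonged illumination damages stained mitochondria. Released dye continues to fluoresce in the endoplasmic reticulum, so whole-cell brightness overstates how much mitochondrial label remains.

Our screening users see it in artificial vesicles, where an enzyme makes a building block for replicating its own DNA. Vesicles with inactive enzyme replicate their DNA as well, probably because the building block seeps in from productive neighbours, and useless variants survive selection.

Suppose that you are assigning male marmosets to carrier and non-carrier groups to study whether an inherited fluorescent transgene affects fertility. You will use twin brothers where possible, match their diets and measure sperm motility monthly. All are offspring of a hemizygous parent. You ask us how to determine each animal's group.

Our cytometer would classify them by a product, and a product picked up second-hand counts just as well as one made on site. Since marmoset twins share blood stem cells, a non-carrier can house transgenic immune cells. These might release label as the mitochondria and productive vesicles do, with sperm on the receiving end, although this has not been demonstrated. True controls would enter your carrier group and blur any difference.

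We therefore advise against assigning or ranking males by sperm fluorescence. A non-carrier with a transgenic twin can reach about a third positive, despite strict gating, with no transgene detectable in sperm DNA. The evidence is too limited to supply a cutoff.

Send us sperm and cultured skin fibroblasts for PCR instead. Freeze and thaw the fibroblasts, then regrow them for at least five days to deplete blood-derived cells. Treat cultures from a female with a male littermate alongside them, which should lose the Y-linked gene SRY. Assign groups when sperm and fibroblasts agree, and retest disagreements with purified sperm.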